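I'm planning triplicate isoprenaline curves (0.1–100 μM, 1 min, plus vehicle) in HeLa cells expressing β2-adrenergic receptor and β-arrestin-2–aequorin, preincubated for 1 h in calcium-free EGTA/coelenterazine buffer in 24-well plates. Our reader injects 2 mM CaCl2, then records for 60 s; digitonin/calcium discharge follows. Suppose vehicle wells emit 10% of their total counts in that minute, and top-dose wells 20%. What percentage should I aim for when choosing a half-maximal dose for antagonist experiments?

My first question is whether halfway in light means halfway in recruitment, given that aequorin responds steeply to calcium and is consumed as it emits. Here, though, the dose mainly changes how many probe molecules sit in the high-calcium zone beneath the membrane. If membrane and cytosolic molecules each have their own probability of firing during that minute, the total is a weighted average, linear in the fraction recruited. That holds even if the membrane pool is substantially consumed. Isoprenaline would have to change calcium entry appreciably to bend the relationship, and I expect that to be secondary for this mainly Gs-coupled receptor in HeLa cells.

Next I wonder about light missed during injection. The gap is probably a second or two, whereas the response to calcium readdition develops over seconds and lasts tens of seconds. Most of the recruitment signal would have to fall within that gap to be hidden, and a doubling from 10% to 20% shows that plenty survives. Losing a consistent early slice from each pool would also preserve the linearity.

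Finally, I consider whether the doses bracket the midpoint. I expect 100 μM to be saturating, but half-maximal arrestin recruitment could lie at roughly tens to hundreds of nanomolar, so 0.1 μM may already be near it. That affects how well I can locate the dose, without changing the target percentage.

I would aim for about 15% of total counts, which is the 10% baseline plus half of the 10-point rise. I would read the corresponding concentration from the fitted curve, checking that the upper doses level off near 20% and adding 1–30 nM points if the lowest dose already gives about 15% or more. At the chosen dose, full antagonism should return the signal to about 10%, and half inhibition should give about 12.5%.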